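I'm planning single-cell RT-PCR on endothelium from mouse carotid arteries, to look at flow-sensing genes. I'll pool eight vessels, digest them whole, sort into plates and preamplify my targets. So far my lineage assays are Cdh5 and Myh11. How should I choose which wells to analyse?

Best answer: With so few markers, one imperfect reading could disqualify a cell, and demanding perfection selectively loses real but awkward cases. Patch clampers risk this with tiny proton currents, where leak makes valid recordings miss the textbook reversal voltage.

Your equivalent would be demanding zero Myh11. Aortic endothelial cells can all carry a little, though the data are few and the cause unknown. I'd suspect carotids too, in which case you could discard every good well.

Sort some carotid smooth muscle and compare Myh11 levels first. If most candidates are faintly positive, cut halfway between the two median Ct values, assuming a clear gap, and keep Cdh5-positive wells with weaker or no Myh11. Add endothelial Gpr116 and Eltd1, which those wells should generally express, and muscle Lgr6 and Mrgprf, which should be low or absent.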